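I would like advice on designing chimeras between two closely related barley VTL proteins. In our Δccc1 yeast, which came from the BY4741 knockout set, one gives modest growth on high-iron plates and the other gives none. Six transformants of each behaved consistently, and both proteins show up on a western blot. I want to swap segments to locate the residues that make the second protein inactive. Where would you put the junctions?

Before placing junctions, establish that you have an inactive protein. Some VTLs give no growth benefit in BY4741 although they partially rescue the same deletion in DY150, a strain derived from W303. If yours is one of them, you could spend months mapping a supposed loss of function between two working transporters. Your six transformants all share one background, and the blot shows only that protein accumulates.

Get DY150 Δccc1 and its parent. Transform the mutant separately with each barley gene, empty vector and Arabidopsis VIT1, and give the parent empty vector. Spot fivefold dilutions on selective, inducing medium with and without 5 mM FeSO4. Once the controls separate clearly, judge each gene against the vector-only mutant.

If both genes rescue, the premise for your swaps needs rethinking. If the second still fails, try less iron and check its localisation, then build the chimeras for testing in DY150 if the contrast holds. The host effect has been documented only sparsely, so this repeat is how you learn whether it touches your pair.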